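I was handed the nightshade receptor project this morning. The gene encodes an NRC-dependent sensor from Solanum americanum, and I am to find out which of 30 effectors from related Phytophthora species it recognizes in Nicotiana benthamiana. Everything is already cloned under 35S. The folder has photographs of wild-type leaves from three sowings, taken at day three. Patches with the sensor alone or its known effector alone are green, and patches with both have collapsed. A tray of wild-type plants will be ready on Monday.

Cell death from a sensor like this is carried out by NRC helpers, so each spot reports on the pairing of sensor and helper as well as on the effector. A sensor from another species sometimes sets off the N. benthamiana helpers unprompted, even under a weaker promoter. I would see that as death from the sensor alone in wild type but not in nrc2/3/4 plants. I would then work in the knockout, delivering sensor and effector with a functional donor NRC that I had shown to stay quiet with the sensor.

The photographs settle this. The very construct I will use leaves wild-type tissue green by itself and kills it when its effector is present. It is both quiet and functional with the resident helpers, so replacing them would gain me nothing. I will use Monday's tray as follows.

1. I will mix the sensor strain with one effector strain per spot, starting at an OD600 of 0.2, and repeat each mixture on several plants in different leaf positions.
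2. Each leaf will get sensor plus empty vector as the negative control and sensor plus known effector as the positive control.
3. I will also infiltrate each candidate without the sensor, since some effectors kill tissue themselves.
4. At three days I will photograph and score the leaves, counting only those whose controls behaved.
5. I will repeat the hits on fresh plants and pair each with an unrelated sensor, which should give no death.

An effector that repeatedly kills only with our sensor goes on the recognized list. That list will not tell me which pathogens the gene protects against, because a sensor can respond to overexpressed effectors without conferring resistance. If the group wants that claim, we will need infection tests on stable transformants.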